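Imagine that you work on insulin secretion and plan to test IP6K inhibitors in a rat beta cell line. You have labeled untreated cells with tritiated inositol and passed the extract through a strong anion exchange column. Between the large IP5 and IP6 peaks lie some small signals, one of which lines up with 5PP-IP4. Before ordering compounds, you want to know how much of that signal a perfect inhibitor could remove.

A hasty answer of "all of it" would make even a perfect inhibitor look incomplete, because another species appears to elute in the same place. But don't dismiss the peak as contamination either. Even in untreated cells, most of it can depend on IP6Ks.

To find out how much, you need cells lacking every IP6K they express. Knocking out just IP6K1 or IP6K2 leaves IP7, so remove both and confirm that IP6K3, IP7 and IP8 are undetectable. Label these cells beside wild type for about five days in inositol-free medium with dialyzed serum. Extract with cold 1 M perchloric acid, and count the lipid fraction too.

Then make two standards with recombinant IP6K1. Labeled I(1,3,4,5,6)P5 and an ATP-regenerating system give you 5PP-IP4. Labeled IP6 and ADP give you I(2,3,4,5,6)P5.

Why bother with the second? This is the step that matters most. That isomer, or its inseparable enantiomer, forms an earlier peak that can climb when the kinases are lost. Pool the two peaks, and the climb hides the fall. So collect narrow fractions and integrate each peak on its own.

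Divide each by lipid counts, then divide knockout by wild type from the same experiment. Do this at least three times. Call the ratio at the 5PP-IP4 position R. Your estimate of the removable share is 1 − R, which runs low if the co-eluting material increases in the knockout. Report that remnant as unidentified. It does not by itself show surviving kinase activity.

For a check, block turnover with 10 mM sodium fluoride for an hour and run a polyacrylamide gel. Wild type should accumulate 5-IP7, IP8 and probable 5PP-IP4. The knockout should accumulate only the slower 1-IP7, which PPIP5K makes. DIPP digestion could also test the remnant for a pyrophosphate.

These expectations come from one human line and one separation method. Your rat cells may show a smaller drop, so measure R on your own gradient.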